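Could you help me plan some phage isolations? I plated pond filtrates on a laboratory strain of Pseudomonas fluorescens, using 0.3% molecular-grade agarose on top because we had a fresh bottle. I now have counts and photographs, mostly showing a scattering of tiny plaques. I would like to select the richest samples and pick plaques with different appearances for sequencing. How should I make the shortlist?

Replate before choosing, using 0.3% ordinary bacteriological agar. Despite its purity, agarose at that percentage can leave plaques half as wide or smaller and produce fewer of them, probably because its stronger gel hinders movement. You may be missing both candidates and visible differences. Avoid defaulting to standard 0.5–0.75% agar, which can undercount severalfold. Little is known about how your isolates will respond, so include 0.2% and 0.5% agar and see where softer gels stop adding plaques. Make your shortlist from the softest overlay on that plateau that sets dependably and keeps plaques apart.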